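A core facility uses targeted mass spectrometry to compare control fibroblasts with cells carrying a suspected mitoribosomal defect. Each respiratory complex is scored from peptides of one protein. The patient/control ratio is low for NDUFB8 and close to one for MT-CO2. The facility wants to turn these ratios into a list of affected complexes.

Peptide signal tracks protein abundance, which at steady state equals synthesis rate divided by the removal rate constant. Enzyme activity additionally requires assembly with the other subunits. A normal amount of one subunit therefore cannot establish a working complex.

With defective mitoribosomes, MT-CO2 can indeed persist while complex IV activity falls, although the mechanism and frequency are unknown. Add peptides for nuclear-encoded COX4 and assay the enzyme. Reproducibly low COX4 means reduced abundance, and activity below the reference range means deficiency. Meanwhile, leave complex IV unclassified and do not discount the variant.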